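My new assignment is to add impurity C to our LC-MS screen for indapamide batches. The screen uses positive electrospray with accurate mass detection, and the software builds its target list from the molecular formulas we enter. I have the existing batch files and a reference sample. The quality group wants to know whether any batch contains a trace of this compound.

What catches my eye is that impurity C is an N-aminoindoline, which readily loses two hydrogens. It may appear mainly as [M+H−2H]⁺, so the software's default could miss it. I will extract m/z 147.0917 first and 149.1073 separately as weak support, each within ±0.003 Da. The protonated aminoindole degradant shares the lighter ion's formula, so I must match retention time to the reference before naming a peak. Evidence for this ion preference is limited, and fresh standard spiked into our matrix gets the final say.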